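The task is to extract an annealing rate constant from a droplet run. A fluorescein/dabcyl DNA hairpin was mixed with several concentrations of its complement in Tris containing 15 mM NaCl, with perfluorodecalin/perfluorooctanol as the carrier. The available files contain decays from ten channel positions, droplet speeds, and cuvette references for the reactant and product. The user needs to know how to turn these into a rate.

Hairpin decays recorded at low salt in this carrier can be distorted even when cuvette decays are salt-independent. Fitting them against cuvette references can therefore bias the product fractions and the resulting rate constant.

Repeat the run and references with 150 mM NaCl in all aqueous solutions. This level is established for only one system, so verify that pure hairpin and pure duplex each match across formats, adding salt if necessary. Then fit the kinetics and report the salt used. If you need the rate at 15 mM, try a better-passivating surfactant and validate it first.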